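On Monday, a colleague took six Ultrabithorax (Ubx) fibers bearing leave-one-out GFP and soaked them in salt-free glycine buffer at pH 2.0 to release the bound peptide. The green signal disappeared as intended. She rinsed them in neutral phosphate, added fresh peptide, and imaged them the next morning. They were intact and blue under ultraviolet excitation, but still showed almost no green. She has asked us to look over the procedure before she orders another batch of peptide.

Most people would replace the peptide or add more of it, having kept salt low so that acid could repel the old peptide out. Neither is likely to help if the pocket is covered. On neutralization, negative residues surrounding the empty site probably attached to the positive Ubx. The loss of green never showed that the sensor was ready to bind.

She should repeat the work on fresh fibers, with 1.25 M NaCl added both to the 100 mM glycine-HCl, pH 2.0, and to three washes of 100 mM sodium phosphate, pH 8.0. Between 1.0 and 1.25 M, salt weakens the attraction enough to preserve sensing. A cautious increase to 0.5 M will fall short, whereas 1.5 M leaves a glow that hides the response.

She should then leave fibers overnight at 25°C in 100 mM phosphate and 0.5 M NaCl, pH 8.0, some with 120 µM of her existing peptide and some without. This explanation is unproven, and failed refolding also looks dark. However, clearly brighter fibers with peptide would show that her stock is fine.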